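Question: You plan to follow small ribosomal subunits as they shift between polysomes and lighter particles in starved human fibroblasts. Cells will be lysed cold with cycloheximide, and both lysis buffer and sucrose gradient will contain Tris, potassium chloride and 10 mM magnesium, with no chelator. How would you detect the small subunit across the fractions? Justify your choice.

Model answer: Ribosome run-off during handling is the usual concern, but cycloheximide and cold restrain it.

A protein can report on a particle only if it stays attached throughout extraction and separation, and a destabilising buffer can remove it unnoticed. For ribosomes, magnesium withdrawal does this. Adding 30 mM EDTA loosens rRNA, apparently releasing nearly all RPS10 and some RPLP0, so dissociated subunits must be located by their RNA.

Here magnesium is present throughout and nothing chelates it. Under these conditions RPS10 is a suitable marker. I would blot equal shares of each fraction for RPS10, align the bands with the absorbance trace, and compare its distribution among 40S subunits, 80S ribosomes and polysomes in fed and starved cells.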